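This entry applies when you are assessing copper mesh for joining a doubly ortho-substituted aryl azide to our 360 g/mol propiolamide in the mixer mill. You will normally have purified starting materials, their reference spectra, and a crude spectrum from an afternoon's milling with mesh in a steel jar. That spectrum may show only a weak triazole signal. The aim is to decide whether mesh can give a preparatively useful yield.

1. Verify thermal and impact stability, and exclude residual sodium azide, because it reacts with copper or dichloromethane to give explosives.
2. Clean the mesh successively with 1 M HCl, water and acetone for a consistent surface. Dry it and snip it into 5 mm squares.
3. Combine 9.0 mg of alkyne, 0.0375 mmol of azide, 72 mg of mesh and five 3 mm balls in a 1.5 mL steel jar.
4. **Add 5.0 mg of sodium ascorbate (one equivalent).** Even metallic copper can benefit, with early yields roughly tripling, perhaps through a better supply of Cu(I).
5. Add dichloromethane at 0.23 µL/mg of solids, mesh included, to assist grinding.
6. **Allow 6–8 h at 30 Hz.** Hindered pairs react slowly, and stopping at 3 h can forfeit over half the product even with ascorbate. Take internal-standard NMR readings at 3, 6 and 8 h, and stop when they level off.
7. Run an ascorbate-free jar alongside, because the benefit is documented for few substrates. Look for etched mesh, which suggests activation.
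8. Recover with dichloromethane, wash with 1 M HCl, water and brine to remove salts, and purify on a column before judging the yield.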